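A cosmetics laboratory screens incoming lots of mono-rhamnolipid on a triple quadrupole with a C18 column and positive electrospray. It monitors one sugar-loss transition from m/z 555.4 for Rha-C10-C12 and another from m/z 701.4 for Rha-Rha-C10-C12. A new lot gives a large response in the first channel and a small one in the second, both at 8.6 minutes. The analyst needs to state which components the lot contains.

Ordinarily, each responding transition counts as a compound. However, the quadrupoles select ions after the source has acted, so even a perfectly selective transition cannot show that a molecule was in the vial.

Follow a mono-rhamnolipid band into the spray. Some molecules shed rhamnose, which can apparently attach to intact neighbors and add 146.058 Da. The product has a di-rhamnolipid's mass and can lose sugar on collision. Yet it forms only while the mono-rhamnolipid is eluting. A real di-rhamnolipid carries its extra polar sugar through the column and normally arrives sooner.

The test follows from that timing. Record both channels across the gradient, verify that standards of the two classes separate, and superimpose the sample traces. Count two components only if each has its own peak. If the weak channel mirrors the strong one, provisionally report Rha-C10-C12 with a probable source artifact.

Do not make 701.4 the parent merely because it is heavier. Sugar loss also occurs, and addition is thinly documented, so establish the direction by checking which standard elutes at 8.6 minutes and whether equally concentrated pure mono-rhamnolipid triggers both channels.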